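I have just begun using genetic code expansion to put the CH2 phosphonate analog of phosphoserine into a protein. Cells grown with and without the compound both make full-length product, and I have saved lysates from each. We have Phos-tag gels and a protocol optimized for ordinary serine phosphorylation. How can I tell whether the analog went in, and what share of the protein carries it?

Use those gels with a shorter run than your protocol specifies. The analog's higher second pKa suggests a modest shift, yet you should expect it well above both other forms. Waiting for phosphoserine to separate from serine can leave its band too diffuse to count.

1. Express serine, phosphoserine and analog standards in E. coli, and load them beside both lysates. They matter because direct evidence for this order is limited.
2. Begin at 25 mA for roughly 100–120 minutes on an 8% gel. Keep the briefest run that cleanly separates a tight analog band. Distinguish serine from phosphoserine on a second, longer gel if necessary.
3. Transfer the resolving gel untrimmed. Find the upper band that matches the analog standard and appears only with the compound.
4. Divide its intensity by the sum of the upper and lower bands. Expect some lower band to persist as you titrate the analog.

Full-length product alone proves little, since readthrough also produces it. Check that the bands merge on ordinary SDS-PAGE, and search tandem mass spectra for the analog, phosphoserine, serine and glutamine.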